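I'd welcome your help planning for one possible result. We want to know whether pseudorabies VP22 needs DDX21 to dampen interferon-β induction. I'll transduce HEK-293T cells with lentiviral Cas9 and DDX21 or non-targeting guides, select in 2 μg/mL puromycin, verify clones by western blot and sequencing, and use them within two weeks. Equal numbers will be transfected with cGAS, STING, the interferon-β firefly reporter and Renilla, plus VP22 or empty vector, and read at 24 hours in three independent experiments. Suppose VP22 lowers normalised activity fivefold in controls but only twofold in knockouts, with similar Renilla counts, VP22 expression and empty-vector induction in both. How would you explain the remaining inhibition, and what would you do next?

Your reporter sums everything VP22 does between cGAS and the promoter, so removing one mediator removes only its share. DDX21 supports ribosome production, and the guides could slow growth, but cells sick enough to distort this comparison should show altered Renilla, VP22 expression or empty-vector induction. All three match, so poor health is an unlikely explanation.

With knockout verified, the remaining twofold inhibition most likely reflects a DDX21-independent route, perhaps direct action on cGAS. VP22 needs DDX21 only for its full effect.

Next, restore guide-resistant DDX21, expecting fivefold inhibition again. Then activate knockouts with cGAMP plus STING, TBK1 or IRF3-5D. If bypassing cGAS abolishes the residual inhibition, it acts at cGAS.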